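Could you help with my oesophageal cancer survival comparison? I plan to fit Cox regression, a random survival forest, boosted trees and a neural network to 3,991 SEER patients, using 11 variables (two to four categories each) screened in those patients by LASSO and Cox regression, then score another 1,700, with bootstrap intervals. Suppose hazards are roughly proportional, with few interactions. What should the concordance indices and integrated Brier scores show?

The first thing I'd ask is whether the models differ in anything besides their flexibility. Screening by LASSO and Cox favours variables that suit Cox, and could discard one that acts only through an interaction. That would need strong interactions to matter, and you expect few. Because screening uses only the 3,991, it won't inflate performance in the other 1,700.

I'd also check that scoring errors really are shared. Integrated Brier scores depend on the time window and censoring weights, so different package defaults could manufacture a gap. One scoring routine with a common time grid removes that difference.

Expect a near tie on both measures. Your variables need only 11 to 33 coefficients, which this sample should estimate well, and dummy coding already captures any nonlinearity within each variable. The flexible models therefore have little left to find. As a rough estimate, concordance indices should lie within 0.01 to 0.02 of each other, perhaps around 0.70 to 0.75 if stage and treatment are included, and integrated Brier scores within about 0.01. Bootstrap the paired differences, which will probably straddle zero or be too small to matter. Cox should be best or practically level with the best.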